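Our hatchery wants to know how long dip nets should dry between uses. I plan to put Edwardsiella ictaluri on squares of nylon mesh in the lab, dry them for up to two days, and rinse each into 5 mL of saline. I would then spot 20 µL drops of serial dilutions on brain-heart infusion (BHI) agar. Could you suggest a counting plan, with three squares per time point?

Spotting rinses on ordinary BHI is routine, but it could make contaminated mesh look clean. E. ictaluri can grow in patches where cells are crowded and fail where they are sparse, probably because of peroxide in the agar. Your decision depends on those sparse, late samples.

Make all the plates with bovine liver catalase at 100 U/mL, which restores individual colonies. For powder rated at 4,000 U/mg, use 25 mg per litre. Dissolve it fresh, filter-sterilize it, and stir it gently into autoclaved agar at 45–50 °C. Keep the poured plates cold and dark.

The evidence comes from one cultured strain and does not cover dried cells, so begin by spotting both a fresh culture and a mesh rinse on plates with and without catalase. Look for distinct colonies that decline tenfold with each dilution.

Use one batch throughout, incubate at 30 °C, and recheck at 48 hours, continuing if counts are still rising. CFU per square equals mean colonies per drop × dilution factor ÷ 0.02 × 5. Report blank drops as below the detection limit.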